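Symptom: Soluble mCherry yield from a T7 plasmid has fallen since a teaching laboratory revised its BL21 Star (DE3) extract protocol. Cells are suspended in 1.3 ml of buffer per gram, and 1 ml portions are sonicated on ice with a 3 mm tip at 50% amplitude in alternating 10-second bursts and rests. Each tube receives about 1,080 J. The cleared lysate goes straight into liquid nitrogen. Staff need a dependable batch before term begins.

Most people would first replace the plasmid and reaction mix, leaving the extract procedure alone because this strain is known to work without run-off, the warm incubation after clarification. That reputation holds at optimal sonication energy. At about twice the optimum, activity drops and run-off helps recover it, so prompt freezing gives up yield. Incubating and spinning may remove interfering material released by harsh lysis, but that explanation is untested.

To fix the preparation, take these steps.

1. Divide energy by volume. With these settings, about 270 J/ml is low, 540 J/ml is optimal, and the present 1,080 J/ml is excessive.
2. Supplement fresh lysate with DTT to 3 mM and centrifuge for 10 minutes at 12,000 × g and 4°C.
3. If it received the excessive dose, keep the supernatant at 37°C for 60 minutes. Centrifuge as before and flash-freeze aliquots, leaving any pellet behind.
4. For cells not yet lysed, reduce the dose to 540 J/ml and freeze right after clarification. This usually gives the best extract, because run-off may not repair the whole loss.
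5. If a reading is missing or the strain changes, split the lysate and try both routes.

Before making the whole term's supply, cross the three energies with both routes and with exponential and stationary harvests. Changing one factor at a time would conceal that the better route depends on energy. Run all twelve extracts in triplicate at 30°C for 20 hours, and measure soluble mCherry itself, since another reporter may rank them differently.

Within each energy and harvest, calculate incubated yield over unincubated yield. The ratio should exceed one at the top energy, although the evidence is too limited to promise a particular gain. Check the interaction of energy and run-off by ANOVA, then repeat the best combination from a separate culture.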